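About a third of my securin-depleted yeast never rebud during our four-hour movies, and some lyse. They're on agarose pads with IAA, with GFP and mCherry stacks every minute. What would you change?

I'd cut the light first. Two-colour stacks every minute for four hours can easily arrest or kill yeast. However, partial securin depletion can leave separase overactive, causing premature anaphase and chromosome mis-segregation, so some of the failure may be your phenotype.

Try stacks every three minutes, with seven to nine planes about 0.6 µm apart, low excitation power and 50 to 100 ms exposures. Reduce the blue light most, and use 2 by 2 binning if resolution allows. If you need one-minute sampling for anaphase, restrict it to a short window and follow rebudding in brightfield. Start that window before the spindle poles separate, since elongation can follow immediately.

In the next session, compare depleted cells with a no-TIR1 control, both on IAA, and include distant fields that get only occasional brightfield images. If only the fluorescence fields suffer, it's the light. If both strains struggle in brightfield, suspect the pad or IAA. If only depleted cells fail there, the defect is probably real, and you should score it as an outcome instead of excluding those cells.

For pad trouble, use fresh agarose in complete medium, seed log-phase cells sparsely and seal without squashing them, leaving an air pocket. Stay near 25°C, since cells lacking Pds1 are temperature sensitive. IAA can itself become toxic under blue light, so if damage persists, try 0.5 to 1 mM NAA and confirm depletion by blot.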